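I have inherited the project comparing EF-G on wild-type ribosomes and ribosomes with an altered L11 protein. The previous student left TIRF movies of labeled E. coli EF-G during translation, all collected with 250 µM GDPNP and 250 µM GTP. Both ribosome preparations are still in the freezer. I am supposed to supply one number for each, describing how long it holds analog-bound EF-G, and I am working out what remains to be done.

Those numbers might depend severalfold on the mixture. EF-G apparently swaps GDPNP for GTP in place, so extra analog would delay escape. That mechanism is inferred, and I should test both preparations.

I will run GDPNP:GTP at 1:9, 1:1, and 3:1, plus GTP alone, always totaling 500 µM. Each condition gets long movies, its own two-exponential fit, and a bleaching correction. If only the slow fraction increases, one lifetime per preparation is defensible. If the slow lifetime increases too, I will compare the ribosomes ratio by ratio.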